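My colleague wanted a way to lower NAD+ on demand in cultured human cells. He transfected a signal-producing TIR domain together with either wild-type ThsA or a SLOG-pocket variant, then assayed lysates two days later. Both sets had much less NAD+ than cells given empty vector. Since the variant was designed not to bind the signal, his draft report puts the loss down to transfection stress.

The variant was never measured without the producer. ThsA's SLOG domain appears to suppress catalysis as well as detect signal, so this supposed blank could be consuming NAD+ unprompted. That can happen in leaves and needs checking in these cells. He should transfect the variant, wild type and catalytically dead ThsA separately, omit the producer, and compare NAD+ at matched protein levels. Depletion beyond wild type would mark the variant as autoactive, and adding a catalytic mutation should then restore NAD+. Until that comparison is made, blaming transfection stress is premature.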